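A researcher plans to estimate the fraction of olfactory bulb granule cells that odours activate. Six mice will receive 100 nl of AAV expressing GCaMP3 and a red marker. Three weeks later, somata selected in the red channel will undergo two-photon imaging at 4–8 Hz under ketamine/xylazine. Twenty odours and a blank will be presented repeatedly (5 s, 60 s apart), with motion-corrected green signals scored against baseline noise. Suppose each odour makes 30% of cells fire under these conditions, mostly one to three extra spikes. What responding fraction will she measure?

Let's follow one to three spikes through to the score. Each admits a little calcium, and GCaMP3 responds weakly to small rises. In vivo, we might roughly expect a few percent change or less for one spike and perhaps 5–15% for three, fading within about a second. The exact values in granule cells depend on their calcium entry and buffering.

At 4–8 Hz, that transient occupies only a few frames. These somata are small and deep, so noise could plausibly be 5–10% per frame, and a threshold of two or three standard deviations will exceed most responses. Averaging over the whole 5 s reduces noise but also dilutes the transient, and spikes scattered across that window barely summate. Repeats will rescue some reliable three-spike responses, but small signals still compete with breathing motion and neuropil fluorescence. To recover 30%, we would need to detect nearly every responder, including those firing once.

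Could neuropil contamination push the count back up? It could add some false positives, but those would not recover the cells that fired. Selecting somata in red gives us a fair denominator without improving detection.

We should expect a measured fraction well below 30%, plausibly around 5–10%, although the exact figure needs calibration. It will mainly represent the strongest responders and make the population look sparser than it is. She should report it as the fraction with detectable calcium responses. To estimate the fraction firing, she should use a more sensitive indicator such as jGCaMP8s, correct for neuropil, and calibrate detection against cell-attached recordings.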